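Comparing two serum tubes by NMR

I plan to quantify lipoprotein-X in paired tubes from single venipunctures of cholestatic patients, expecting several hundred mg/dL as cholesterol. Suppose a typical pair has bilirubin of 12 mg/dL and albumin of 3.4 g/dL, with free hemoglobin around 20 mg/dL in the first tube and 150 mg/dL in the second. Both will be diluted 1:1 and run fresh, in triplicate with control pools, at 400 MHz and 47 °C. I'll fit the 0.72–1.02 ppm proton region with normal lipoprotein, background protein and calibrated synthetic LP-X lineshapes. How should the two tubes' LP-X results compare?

I start with what differs between the tubes, which is about 130 mg/dL of hemoglobin. Its methyl groups do fall in the fitted window, and that contribution won't cancel. But it adds only about 2% to total serum protein, and the background protein term should absorb most of its broad signal. To shift several hundred mg/dL of LP-X appreciably, much of it would have to mimic the LP-X lineshape, which seems unlikely. Fresh hemoglobin is also mostly oxygenated and diamagnetic, so I expect little broadening.

Bilirubin is shared by the tubes but absent from a synthetic calibrator, so could it bias both? At 12 mg/dL it is about 0.2 mM, against several millimolar or more of LP-X lipid, and its methyls resonate outside this window. Its optical interference is irrelevant to NMR.

Synthetic LP-X may also differ from the patient's particles. That could bias the absolute value, but both tubes contain the same particles at the same concentration and temperature, so this error really should cancel.

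I expect the two results to agree closely, roughly within a few percent and near the assay's repeatability, with no meaningful shift in the more hemolyzed tube. Their agreement would show tolerance of this much hemolysis, though it wouldn't establish absolute accuracy.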